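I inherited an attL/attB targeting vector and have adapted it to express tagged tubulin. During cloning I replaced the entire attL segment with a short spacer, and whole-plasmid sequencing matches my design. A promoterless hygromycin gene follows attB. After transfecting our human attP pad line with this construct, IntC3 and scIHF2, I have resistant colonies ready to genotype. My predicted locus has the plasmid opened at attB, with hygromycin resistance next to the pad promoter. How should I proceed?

Proceed with the map you have. With the original vector, IntC3 would probably have favored attL and inserted the whole plasmid from that point. Your spacer replaced that site, leaving ordinary attP × attB recombination.

Amplify from the pad promoter into the hygromycin gene, and from the opposite end of the opened plasmid into the downstream pad. Expect attR and attL junctions with all of the plasmid between them. Subclone the positives, sequence both ends, and finish with your normal checks of internal order and copy number.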